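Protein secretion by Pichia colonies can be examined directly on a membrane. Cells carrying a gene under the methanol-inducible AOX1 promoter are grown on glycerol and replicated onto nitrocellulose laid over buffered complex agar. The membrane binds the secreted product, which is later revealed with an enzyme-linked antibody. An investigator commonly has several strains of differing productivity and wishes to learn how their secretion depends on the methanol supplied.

Although AOX1 is tightly regulated, a strong secretor can look just as dark without methanol as with 1%. The probable cause is partial derepression on leaving glycerol, which supplies enough protein over several hours to saturate the stain. The proper negative control is therefore an empty-vector strain. To see a graded response, use a weak secretor and sample closely from 0.01 to 0.3%, expecting the transition near 0.05–0.2%. This behavior is thinly documented, so confirm it with separately incubated methanol-free plates, and do not assume it holds for liquid yields or other media.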